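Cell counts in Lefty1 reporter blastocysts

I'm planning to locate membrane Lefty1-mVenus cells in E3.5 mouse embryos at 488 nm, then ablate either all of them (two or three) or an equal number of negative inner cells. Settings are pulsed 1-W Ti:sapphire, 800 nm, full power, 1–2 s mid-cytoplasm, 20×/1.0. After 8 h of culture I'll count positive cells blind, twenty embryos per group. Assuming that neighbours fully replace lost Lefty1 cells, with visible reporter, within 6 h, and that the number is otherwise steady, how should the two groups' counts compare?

The two groups should have about the same count at 8 h, roughly two or three positive cells per embryo.

Embryos that lose their Lefty1 cells drop to zero, but neighbours restore the full number within 6 h, leaving two hours to spare before scoring. Controls lose only negative cells, so they keep their original two or three.

Equal counts could also arise if the laser merely bleached the cells and they later regained fluorescence, but that is implausible at these settings. Even after optical losses, a 1-W pulsed laser delivers roughly hundreds of milliwatts, far above normal two-photon imaging levels. Focused through a 1.0 NA objective for 1–2 s, that should physically destroy the cell. A spot in mid-cytoplasm would also be a poor way to bleach a reporter spread over the membrane while leaving the cell healthy.

Expect similar means across the twenty embryos per group, with ordinary scatter, and with the positive cells in the Lefty1-ablated group being newly recruited neighbours.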